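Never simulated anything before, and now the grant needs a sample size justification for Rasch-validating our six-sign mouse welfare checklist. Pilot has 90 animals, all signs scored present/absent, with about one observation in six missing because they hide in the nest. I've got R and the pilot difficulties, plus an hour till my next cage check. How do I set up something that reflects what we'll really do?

Simulate the whole study, hiding included, and find the smallest sample giving acceptable precision, say difficulties within 0.5 logits in 95% of runs.

Draw mouse scores from a normal distribution with your pilot's latent mean and SD (or try SDs of 1 and 1.5), then generate responses with eRm::sim.rasch(scores, difficulties). Give each mouse a randomly chosen pilot animal's missingness pattern, since hiding probably removes several signs together. Leave gaps as NA, because filling them with the likeliest value makes the data too predictable and can make a sound checklist fail its fit test. Fit your planned model, for example with TAM::tam.mml, dropping wholly unobserved mice. Centre estimated and true difficulties before comparing.

Try 100, 150, 200 and 300 mice. Debug with ten runs, then leave 500 each going during your cage check, counting failed fits. For the grant, add scenarios where sicker mice hide more and cagemates resemble each other.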